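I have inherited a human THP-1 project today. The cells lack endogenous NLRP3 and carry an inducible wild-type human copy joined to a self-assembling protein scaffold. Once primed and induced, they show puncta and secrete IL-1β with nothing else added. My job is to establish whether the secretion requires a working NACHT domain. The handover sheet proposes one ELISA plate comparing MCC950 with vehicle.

I should titrate CY-09 and oridonin beside MCC950, and make a Walker A version that cannot bind ATP. A scaffold that activates NLRP3 probably also loosens the closed state MCC950 stabilizes, so that drug could fail even on wild-type protein dosed before induction. Failure alone would not show NACHT bypass. If the mutant is silent and the alternatives work at doses sparing a NACHT-free pyrin domain trimer, NACHT is required. The precedent is limited to engineered mouse cells, so I will check for resistance here against nigericin-stimulated, unfused human NLRP3.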